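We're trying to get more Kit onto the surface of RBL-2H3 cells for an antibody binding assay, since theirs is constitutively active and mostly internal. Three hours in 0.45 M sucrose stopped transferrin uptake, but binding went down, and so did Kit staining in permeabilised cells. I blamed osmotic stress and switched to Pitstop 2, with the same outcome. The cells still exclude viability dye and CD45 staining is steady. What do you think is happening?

My best bet is that blocking clathrin diverts Kit into raft uptake, which degrades it faster. Try blocking both routes with 50 µM Pitstop 2 plus 1 µg/mL fresh filipin for three hours, alongside vehicle and each drug alone. Rescue is not consistent across systems, so check surface staining, viability and preservation of mature Kit (about 160 kDa) on a blot.

Next likeliest is shedding. ADAM17 cleaves Kit's ectodomain, especially under stress, so an extracellular antibody would lose signal in both intact and permeabilised cells while CD45 stays steady. Both treatments can also disturb synthesis or trafficking while the internal pool continues to be destroyed.

If the double block fails, repeat at 0, 1 and 3 hours with the blocker alone, with 25 µM TAPI-1 or GM6001, or with 100 nM bafilomycin A1, adding these 30 minutes beforehand. Stain surface and total Kit. Rescue by the metalloprotease inhibitor points to shedding, and ectodomain in concentrated medium would confirm it. In that case, keep the inhibitor present throughout your assay. Bafilomycin rescue points to lysosomal turnover, although the rescued Kit may stay inside.

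If your assay doesn't need active Kit, though, I'd drop the endocytosis block and inhibit the kinase, since its activity drives internalisation and turnover. Try 1 µM midostaurin or 0.1 to 1 µM dasatinib for four hours and overnight, checking viability. Imatinib works poorly against this line's activation-loop mutation. Do the binding on ice, with an isotype control for Fc receptor binding. If the signal remains too low, use cells expressing wild-type Kit of the species your antibody recognises, cultured without SCF.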